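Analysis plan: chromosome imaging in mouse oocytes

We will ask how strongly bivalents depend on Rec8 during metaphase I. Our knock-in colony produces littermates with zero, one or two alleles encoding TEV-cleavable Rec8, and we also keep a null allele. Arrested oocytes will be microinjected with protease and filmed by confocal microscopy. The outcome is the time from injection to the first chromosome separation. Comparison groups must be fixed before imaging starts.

The primary comparison will be active protease against mock injection in oocytes containing only cleavable Rec8. A group qualifies as a negative control only if none of its Rec8 is destroyed.

Protease-injected heterozygotes will be analyzed as a partial-loss condition against mock-injected heterozygotes. Their chromosomes were linked using both forms of Rec8, so cutting one form may break established connections. Even a normal null/+ phenotype would not exclude this, because those oocytes make every connection from protein that stays intact. Taking cleaved heterozygotes as the reference could understate the effect, perhaps by half.

Wild-type oocytes given protease will test toxicity, and untreated null/+ oocytes will test dosage. We will verify intact bivalents before injection, censor oocytes that have not separated when filming ends, and account for clustering by mouse.

The expectation of an intermediate phenotype comes from fly cohesin, and findings elsewhere are mixed. The analyst should therefore check it by reporting the heterozygote effect with a confidence interval. Such an effect alone will not be attributed to poisonous fragments.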